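An immunologist would expect equal doses of two bacterial strains to make a fair comparison. I read, though, that macrophages can take up more of a mutant than its parent. The surplus probably disguises weaker stimulation per bacterium, leaving total cytokine output looking unchanged.

Then there is the scoring of antibody-bound gut microbes by sequencing bound and unbound fractions. Unequal sequencing depth can sway the score even after subsampling, possibly through earlier loss of rare variants. The mechanisms differ, but both readouts partly record an amount nobody meant to study.

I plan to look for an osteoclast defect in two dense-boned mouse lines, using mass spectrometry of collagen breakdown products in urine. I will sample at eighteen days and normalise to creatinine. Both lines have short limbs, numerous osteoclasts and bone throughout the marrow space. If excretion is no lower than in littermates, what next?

My unintended amount is the osteoclast population. Like surplus bacteria, surplus cells could cover for individual weakness, and I would wrongly clear them. I can only suspect this for urine, but serum CTX, another collagen product, can be about 2.5-fold elevated with barely resorbing cells, probably because more bone accommodates more osteoclasts.

So switching to serum won't settle it, even divided by TRAcP 5b. Unlike read depth, that denominator is no simple count, and the defect may suppress its secretion. I will grow osteoclasts on bone slices from both lines and their littermates, about six mice per genotype, using spleen because the marrow is obliterated. Resorbed area per counted osteoclast will decide.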